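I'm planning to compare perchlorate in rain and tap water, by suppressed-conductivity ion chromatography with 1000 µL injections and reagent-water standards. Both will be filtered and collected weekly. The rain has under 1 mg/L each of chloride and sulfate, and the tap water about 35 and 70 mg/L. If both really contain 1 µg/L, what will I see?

Best answer. One calibration is serving two different backgrounds. Wherever a background weakens the response, equal amounts look unequal. A vaccine preservative, for example, lowers an antibody assay's signal, so that a preservative-free reference misleads.

Your rain should read about right, but the tap water's anion peak can distort perchlorate on its tail, inventing a difference between sources.

Expect the tap water possibly to read 30–50% low, however tight the replicates. Larger injections and lower concentrations make it worse. Other labs' experience is mixed, so spike perchlorate-free water of each composition at 1 and 5 µg/L and try several volumes against equal standards. Compare the sources only where both recover 85–115%, or give each a matrix-matched calibration.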